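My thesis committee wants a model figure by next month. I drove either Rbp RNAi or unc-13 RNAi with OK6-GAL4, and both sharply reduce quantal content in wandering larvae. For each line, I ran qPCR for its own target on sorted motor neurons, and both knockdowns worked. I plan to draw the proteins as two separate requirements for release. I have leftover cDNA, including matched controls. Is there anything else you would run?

Run both primer pairs on both knockdowns, and add cac and Rim. Your lines may look alike because both are short of Unc-13. Be prepared for the Rbp hairpin to remove about half of the unc-13 message, with protein loss close to that in your unc-13 line. Testing each line only for its own target hides this overlap. The effect need not run both ways, so normal Rbp in the unc-13 line settles nothing about the reverse.

Subtract each knockdown Ct from its control Ct, and raise that assay's amplification factor to the result. Normalize to the geometric mean of the same quantity for two stable references. Plot confidence intervals across biological replicates, treating any that span both no change and a substantial loss as unresolved.

Next, stain all three genotypes together for Unc-13A and Brp, and total the Unc-13A signal per active zone. If it drops in both lines, draw the Rbp knockdown as affecting multiple components. Claiming separate requirements would take restoring Unc-13, or finding an Rbp perturbation that spares it.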